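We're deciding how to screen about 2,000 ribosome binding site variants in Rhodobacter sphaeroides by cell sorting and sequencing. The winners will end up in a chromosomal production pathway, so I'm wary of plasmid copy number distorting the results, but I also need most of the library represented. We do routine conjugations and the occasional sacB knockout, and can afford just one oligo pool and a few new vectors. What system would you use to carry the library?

I'd use mini-Tn7, which puts each variant in single copy at the same site downstream of glmS. Standard triparental mating can give no colonies in R. sphaeroides, probably because transient transposase expression is limiting, so use a recipient already expressing tnsABCD from a curable pBBR1 plasmid. Also try adding a DAP-requiring conjugal helper strain carrying pEVS104, which improves recovery in the wild type even when the donors carry RP4.

Build the reporter with your pathway's promoter, leader and first 30 or so codons fused to the fluorescent protein, because RBS strength depends on that context. Flank it with terminators.

Before ordering the pool, pilot one construct by both routes using DAP-requiring donors such as MFDpir, confirm the insertion site by PCR, and count colonies per mating. Aim for 40,000 to 100,000 independent integrants, or 20 to 50 per variant, by pooling parallel matings. Keep at least 100-fold coverage through the E. coli steps, and scrape plates to limit growth competition. After integration, drop selection for the transposase plasmid and check any clones you keep for its loss.

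If the pilot puts even 20,000 integrants out of reach, use a low-copy RK2 plasmid with a second, constitutive colour and sort on the ratio, which corrects much of the copy number variation. Give both vectors the same cloning overhangs so that your one pool fits either. Save sacB exchange for testing the best 10 to 20 variants in the real pathway, since its two recombination steps would bottleneck the library.

Grow cells with good aeration to mature the fluorophore and reduce pigment, sort into four to six bins, and sequence the unsorted pool too, so you know which variants were actually present.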